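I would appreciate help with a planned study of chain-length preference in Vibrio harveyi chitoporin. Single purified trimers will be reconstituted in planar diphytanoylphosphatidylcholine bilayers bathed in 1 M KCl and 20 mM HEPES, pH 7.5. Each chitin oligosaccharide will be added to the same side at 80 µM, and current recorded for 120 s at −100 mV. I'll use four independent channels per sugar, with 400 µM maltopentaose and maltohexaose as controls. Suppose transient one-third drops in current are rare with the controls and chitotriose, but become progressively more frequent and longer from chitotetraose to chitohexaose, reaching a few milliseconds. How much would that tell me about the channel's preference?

Let's start with what one drop means. The trimer has three pores, so losing a third of the current is what we expect when one pore is plugged. The frequency of drops reflects how readily a sugar is captured, and their duration reflects how long it stays.

Could the voltage be closing subunits by itself? Porins do gate, and a closed subunit also removes a third of the current. However, gating usually becomes prominent at higher voltages and tends to give much longer closures. More decisively, every recording is at −100 mV. To explain our series, gating would have to track sugar length across independent channels while staying rare with chitotriose and both maltosugars. Those quiet traces show that the background is small.

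We should also ask whether we are missing very brief events. Chitotriose or the maltosugars could enter and leave faster than the amplifier resolves, so a quiet trace does not prove exclusion. Missed events could exaggerate the frequency trend, but they would be missed precisely because they are short, so they would not undo the ranking by residence time. Millisecond blocks are comfortably resolved, and the maltosugars fail to give comparable blockage at five times the concentration, which argues against simple plugging by any large sugar.

So we would have good evidence that the channel selectively binds chitin oligosaccharides, with affinity rising from chitotriose to chitohexaose, the best of those tested. We can estimate the off-rate from the inverse mean single-pore block time, and the on-rate from event frequency per open pore divided by concentration. Their ratio gives a binding constant for that side and voltage. Because a bound sugar can leave by the way it entered, ranking actual transport would take a flux measurement such as liposome swelling, but the binding preference stands.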